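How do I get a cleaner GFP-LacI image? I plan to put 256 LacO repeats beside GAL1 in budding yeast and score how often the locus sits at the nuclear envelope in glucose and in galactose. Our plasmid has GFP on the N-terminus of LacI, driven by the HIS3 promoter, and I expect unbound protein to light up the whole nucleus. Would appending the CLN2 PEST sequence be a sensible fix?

Change the promoter instead. The PEST degron will lower your nuclear glow about tenfold, but it will also leave the locus barely visible, and you cannot score the position of a dot you cannot find. Degron-free GFP-LacI expressed from the weak REV1 promoter gives about the same low background, with spots around 15 times brighter than the degron fusion's. Two equally dark nuclei can therefore carry very different signals. Keep your coding sequence as it is, replace the HIS3 promoter with REV1, and use that strain for both sugars.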